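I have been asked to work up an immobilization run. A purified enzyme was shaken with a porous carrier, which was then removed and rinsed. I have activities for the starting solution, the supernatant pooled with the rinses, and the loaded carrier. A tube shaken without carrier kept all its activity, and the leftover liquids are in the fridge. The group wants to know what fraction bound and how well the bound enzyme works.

My first thought is to call the missing activity bound. But shaking with a carrier can inactivate enzyme that stays dissolved, and the control cannot reveal that because it contained no carrier. If inactivation removes as much activity as binding does, I would report twice the true yield and half the true effectiveness.

Both numbers therefore need to rest on protein. I will assay the leftover liquids, blanking with buffer shaken with carrier, and look for precipitate, which would pass as bound enzyme.

Bound protein is the starting mass minus the mass in the supernatant and rinses. Dividing it by the starting mass gives the yield. Multiplying it by the starting specific activity, in U/mg, gives the activity the carrier ought to show. Effectiveness is the measured carrier activity divided by that expectation. This works because the protein is nearly all enzyme.

I cannot predict how much inactivation this system suffers, so I will compare U/mg before and after loading. A fall beyond replicate error will indicate damage in solution. Any yield from activity alone gets labeled apparent.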